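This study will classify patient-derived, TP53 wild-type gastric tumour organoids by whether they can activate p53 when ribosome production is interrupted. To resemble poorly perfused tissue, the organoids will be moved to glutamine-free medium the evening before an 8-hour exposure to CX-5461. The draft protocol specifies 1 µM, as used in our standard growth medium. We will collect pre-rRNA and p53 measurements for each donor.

No organoid will be classified as signalling-defective until the drug demonstrably lowers its pre-rRNA in the assay medium. Glutamine withdrawal can render 1 µM ineffective on both readouts despite ongoing uL5/uL18 production, making an intact pathway look broken.

Each donor's deprived cultures will therefore receive 0, 1, 3 and 10 µM, normalised to deprived vehicle. We will adopt the lowest concentration that depletes pre-rRNA and induces p53. Around 10 µM may suffice, although this is extrapolated from colorectal cells. Depletion without induction will warrant downstream investigation, while two unchanged readouts will be scored as inconclusive.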